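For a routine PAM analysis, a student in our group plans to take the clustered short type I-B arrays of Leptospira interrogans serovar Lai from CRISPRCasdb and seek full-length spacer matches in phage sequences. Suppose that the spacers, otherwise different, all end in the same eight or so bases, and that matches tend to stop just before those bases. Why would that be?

Those bases are repeat sequence that the database assigns to the spacers in this cluster. They can disqualify genuine targets and displace flanks beyond the PAM. Two explanations remain untested: degenerate end repeats may shorten the consensus, or the finder may reuse one shortened repeat across neighbors. Either way, the reviewer advises completing the repeat, although the advantage for searching is unproven. The student should stack distinct spacers in one orientation, move their common terminal block into the adjoining repeat, and then search and extract flanks using the revised ends.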